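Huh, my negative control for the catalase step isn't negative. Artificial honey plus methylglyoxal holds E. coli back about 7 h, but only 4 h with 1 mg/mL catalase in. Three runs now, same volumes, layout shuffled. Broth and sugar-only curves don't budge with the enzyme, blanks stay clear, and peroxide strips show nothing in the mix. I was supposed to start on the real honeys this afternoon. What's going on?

Your control is probably working: catalase at 1 mg/mL can partly relieve inhibition by methylglyoxal alone, so not everything it removes from a honey is peroxide activity. The cause is unsettled. It may mop up methylglyoxal simply by being protein, since methylglyoxal reacts with arginine, lysine and cysteine residues. Or methylglyoxal exposure may generate a little peroxide during incubation, which strips on the starting mix would miss. Less likely, an additive in the enzyme preparation reacts with it.

Use this afternoon to run the same mix with and without each of these:

- Compare 1 mg/mL catalase with heat-inactivated catalase and 1 mg/mL BSA. If all shorten the delay, that suggests protein scavenging. Boiled catalase can clump, which is why the BSA helps.
- Try catalase at 0.1 and 0.01 mg/mL, with parallel wells of about 1 mM peroxide in place of methylglyoxal. You want the lowest dose that removes peroxide inhibition, ideally leaving the 7 h delay intact. Confirm it clears a spike in real honey too.
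- Test enzyme-free storage buffer or a spin filtrate of the stock. If that shortens the delay, desalt the enzyme.

If only active catalase works, even at low doses, peroxide probably does contribute, so test the broth mixture during incubation.

Start the real honeys once you've picked a dose. Keep this control on every plate, matched to their methylglyoxal content and dilution, and read for 24 hours. If catalase removes P hours from a honey's delay and R from the control's, peroxide accounts for roughly P − R to P hours. That's only an estimate, since delays may not add, so measure peroxide in the diluted honey too. Unless P exceeds R beyond replicate error, you haven't shown a peroxide contribution.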